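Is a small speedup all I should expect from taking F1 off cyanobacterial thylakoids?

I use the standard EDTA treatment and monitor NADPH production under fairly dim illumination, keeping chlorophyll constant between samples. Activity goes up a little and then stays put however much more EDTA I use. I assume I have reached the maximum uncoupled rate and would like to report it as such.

That ceiling is probably false. Your EDTA is also removing phycobilisomes, and in dim light the weaker harvesting hides much of what uncoupling gains. Restoring them should turn an increase of about a third into roughly a doubling, though strains may differ.

Strip at 10 mM, wash into 10 mM MgCl₂, and incubate both stripped and control membranes with purified phycobilisomes for 20 minutes in the dark. Pellet and assay, adding more antennae until activity saturates. Report a maximum once it approaches your reconstituted control with 2 mM ADP and 5 µM FCCP.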